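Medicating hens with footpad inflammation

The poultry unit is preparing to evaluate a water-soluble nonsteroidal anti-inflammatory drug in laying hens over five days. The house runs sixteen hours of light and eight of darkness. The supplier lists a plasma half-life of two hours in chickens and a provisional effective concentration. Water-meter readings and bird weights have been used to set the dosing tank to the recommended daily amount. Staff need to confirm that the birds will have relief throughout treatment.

The eight-hour night spans four half-lives, and hens drink very little in darkness. The meter can therefore show a full daily dose while the birds step off their perches each morning with almost no drug in their blood.

1. Estimate the overnight decline before filling the tank. The fraction remaining is 0.5^(hours without intake ÷ half-life), which here is 0.5^(8 ÷ 2), or about 6%. Dusk levels would have to be roughly sixteen times the minimum effective concentration to last until dawn.
2. Choose another drug or route with the veterinarian unless that much exposure is known to be safe. This decision matters most. Look for evidence of stable levels in chickens. A stronger mix risks gut and kidney injury, while flavoring, fresh solution and an earlier start do nothing to make sleeping birds drink.
3. Arrange separate cover for painful procedures and for birds too lame to reach the drinkers. Check injection intervals against the half-life too, because a daily injection of a short-lived drug also leaves gaps.
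4. Measure plasma in a pilot group just before lights-on and just before lights-off, early and late in the course. In hens, the dawn sample reveals the trough, so afternoon sampling alone would be falsely reassuring. Include males if the regimen will also be used in them.
5. Track body weight and examine the proventriculus, small intestine and kidneys histologically. Take several sections, because damage can be patchy and can occur in birds that look healthy. Low dawn levels do not rule out toxicity.
6. Score gait and activity in treated hens with sound feet, since a drug that makes birds unwell can distort pain measures.

The effective concentration is provisional, and action in tissue may persist after plasma levels fall. Compare dawn and afternoon gait with pretreatment scores from the same hours to check whether relief actually lapses.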